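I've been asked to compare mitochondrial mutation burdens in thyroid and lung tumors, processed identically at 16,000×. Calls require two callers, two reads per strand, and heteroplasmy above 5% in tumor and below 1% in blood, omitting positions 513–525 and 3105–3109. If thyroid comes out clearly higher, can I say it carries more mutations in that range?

I'm tallying scarce events among many ordinary cases, where a modest error rate can supply most of the tally. Malaria knockout screens suffer from this when technical failures are counted as essential genes.

That requires errors to reach the range being counted. In tumor mitochondrial DNA, T>G-rich artifacts can survive deep coverage and these filters at 1–5%, inflating burdens unless the spectrum is used to set the cutoff.

But my calls all exceed 5%, the default at which this filtering gives the spectrum expected of real mutations. The doubtful band contributes nothing. I'll run the comparison as written, and read a clear thyroid excess as a higher burden above 5%.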